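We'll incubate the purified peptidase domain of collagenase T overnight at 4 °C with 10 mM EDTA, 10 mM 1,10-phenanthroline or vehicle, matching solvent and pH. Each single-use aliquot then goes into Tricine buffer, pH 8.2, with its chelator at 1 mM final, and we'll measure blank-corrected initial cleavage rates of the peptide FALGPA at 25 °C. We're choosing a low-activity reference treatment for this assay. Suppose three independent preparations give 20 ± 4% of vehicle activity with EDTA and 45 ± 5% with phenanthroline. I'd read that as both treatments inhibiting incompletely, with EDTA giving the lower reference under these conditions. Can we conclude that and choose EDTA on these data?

Let's first see whether anything changes when the aliquot enters the assay. The chelator falls from 10 mM to 1 mM and the sample warms, so some enzyme could regain zinc. Still, 1 mM is about a thousandfold excess over micromolar enzyme or trace zinc, so neither should exhaust it. If your buffer contains millimolar calcium, that could occupy much of the EDTA, although EDTA prefers zinc by nearly six orders of magnitude. Phenanthroline could lose more of its effect on dilution, and EDTA could also be stripping structural calcium overnight. Those possibilities matter for explaining the residual activity, but they're all part of the treatments you're comparing. With single-use aliquots and the same procedure, they'll also be part of the reference you use.

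Could the readout create the difference? FALGPA cleavage gives a fairly small fall in near-ultraviolet absorbance, and phenanthroline can absorb toward the shorter wavelengths used for it. A constant background doesn't alter a slope, and blank correction handles enzyme-independent drift. If total absorbance were high enough to compress the signal, the phenanthroline rate would look too low. Its true activity would then be above 45%, which would only strengthen the case for EDTA.

Substrate depletion would affect the fast vehicle reaction most, but you're taking initial rates, and an error in that shared denominator couldn't reverse the order anyway. Solvent and pH are matched, and the vehicle also accounts for ordinary loss of activity overnight.

That leaves the size of the gap against the scatter. The treatments differ by 25 percentage points. If your errors are standard deviations, three preparations give a standard error on the difference of about four points, and if they're already standard errors, it's about six and a half. The separation is convincing either way. Both residual rates also sit well above zero and well below vehicle, so incomplete inhibition describes them fairly. You need a reproducibly low reference, and that doesn't require a completely inactive enzyme or a claim about which chelator is intrinsically stronger.

So yes, on those data I'd conclude that both treatments inhibit incompletely under these conditions, and I'd choose EDTA as the low-activity reference.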